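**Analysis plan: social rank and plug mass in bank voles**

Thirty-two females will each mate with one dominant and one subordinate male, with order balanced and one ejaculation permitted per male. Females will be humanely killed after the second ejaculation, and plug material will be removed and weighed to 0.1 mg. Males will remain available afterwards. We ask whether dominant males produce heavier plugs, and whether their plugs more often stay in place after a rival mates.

A bank vole plug can divide cleanly at a point that is not the boundary between ejaculates. The cervical piece may contain both males' protein, with only some of the second male's material behind it. Positional assignment would therefore transfer an unknown mass from the second male to the first. The available evidence is sparse and offers no correction factor.

**Primary outcome.** Ranks will be compared using plugs from separate single matings, held after at least seven days' rest. Seminal vesicle mass will serve as a fallback only if it predicts single-male plug mass in our colony.

**Double matings.** We will log piece positions, piece masses and total mass. For every confirmed or suspected mixture, both males' masses will be coded as missing. Such cases will be omitted from individual mass analyses, and their number reported. Plugs confirmed to come from one male will be assigned to him.

**Retention.** Mixed cases will remain in this analysis. Any score based on appearance will be marked unconfirmed, including scores for intact plugs, which usually come from the second male but may be fused. Weights will not be used to infer how much first-male plug was lost.

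**Origin.** One male per pair, balanced across rank and order, will receive a diet with half its lysine carbon-13 labelled for at least 40 days before mating. His rival will receive a matched unlabelled diet. Samples from both ends of intact plugs and both halves of each separate piece will undergo trypsin digestion and mass spectrometry.

We will select an abundant, single-lysine plug peptide detected in every sample. The labelled male's share will be H / [r(H + L)], where H and L are the heavy and light peak areas and r is the heavy fraction of his own protein. We will verify through single matings that r is about 0.5, and check agreement with other plug peptides. Because composition may change along a plug, local shares will not be converted into individual masses.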